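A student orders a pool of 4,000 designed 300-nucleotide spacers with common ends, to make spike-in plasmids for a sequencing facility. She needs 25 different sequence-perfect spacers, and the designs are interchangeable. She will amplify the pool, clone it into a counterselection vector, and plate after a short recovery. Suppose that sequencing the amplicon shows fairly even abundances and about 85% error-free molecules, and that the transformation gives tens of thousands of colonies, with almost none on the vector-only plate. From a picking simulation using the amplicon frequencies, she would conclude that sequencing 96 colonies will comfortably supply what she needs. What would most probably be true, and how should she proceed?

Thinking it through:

Starting with the arithmetic, 96 colonies at 85% error-free should give about 82 perfect inserts. Drawing from 4,000 fairly evenly represented designs produces only about one repeated pair, so she would expect roughly 80 different perfect spacers against a requirement of 25. The question is whether cloning could make the colonies much worse than the amplicon suggests.

A bottleneck is hard to square with tens of thousands of transformants, and the short recovery leaves little time for siblings to multiply before plating. Counterselection and the nearly blank control plate make empty vector a small concern. Some spacers may clone poorly or burden the host, but the designs are interchangeable, so losing those costs her almost nothing. Truncated inserts can clone preferentially, although they would need strong enrichment to overwhelm an amplicon that is mostly correct.

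The subtler possibility comes from the common ends. Late in PCR, strands from different designs can anneal into heteroduplexes, which may look fine when sequenced as individual strands yet give mixed or rearranged clones. That could lower her yield, but nothing described suggests overamplification, and sequencing the colonies will identify the affected ones. Even if only half of her picks were usable, she would have about 48. The usable fraction would have to fall to around a third before a shortfall became a real concern.

Her conclusion is very likely right, even if the actual count comes in somewhat below the simulation. She should go ahead, sequence the 96 colonies across the full insert, and keep 25 distinct clones with clean, perfect reads.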